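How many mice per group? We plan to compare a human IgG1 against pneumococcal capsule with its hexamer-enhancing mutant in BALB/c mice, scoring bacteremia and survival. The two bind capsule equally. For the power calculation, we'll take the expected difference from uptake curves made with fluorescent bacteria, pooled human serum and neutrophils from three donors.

Best answer: Unequal binding would be the usual worry, but you've ruled that out. Look instead at your effect size, which is measured with one species' complement and applied to another. When a molecule needs a host partner to work, changing hosts can change how much an improvement is worth.

Here the partner is complement, and the likely error is optimism. A wild-type IgG1 that barely works in human serum can drive uptake in mouse serum, which may be why it can protect mice. That rests on one antibody family, but it could leave your groups too small.

Before fixing numbers, titrate both antibodies twofold from 8 µg/mL in 2.5% BALB/c serum alongside the human serum. That is enough to support human neutrophils. Give each serum its own heated control (56°C, 30 minutes). If the gap narrows in mouse serum, power for a smaller effect. The curves aren't validated for predicting dose, so also budget for parent groups at the mutant's dose and about three times higher.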